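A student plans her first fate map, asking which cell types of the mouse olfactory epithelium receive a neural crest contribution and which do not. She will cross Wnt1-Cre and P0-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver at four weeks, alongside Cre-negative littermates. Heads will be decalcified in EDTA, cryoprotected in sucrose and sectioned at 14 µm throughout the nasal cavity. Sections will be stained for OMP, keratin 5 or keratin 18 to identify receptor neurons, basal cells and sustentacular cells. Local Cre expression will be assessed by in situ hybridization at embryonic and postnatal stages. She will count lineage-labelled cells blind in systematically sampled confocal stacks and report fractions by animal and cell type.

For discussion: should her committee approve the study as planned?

Consider what must happen for a cell to turn green. Cre must have removed the CAT cassette in that cell or an ancestor, and the CAG promoter must still drive detectable EGFP at four weeks. Since the student asks both which cell types receive a contribution and which do not, we need to trust dark cells as well as green ones.

For green cells, the main worry is Cre expression outside the neural crest, including in the placode or the epithelium itself. Two drivers and in situ hybridization at embryonic and postnatal stages address that reasonably well, although brief expression could escape detection. Using Cre males avoids maternal carryover, and Cre-negative littermates reveal autofluorescence and reporter leak. EDTA is gentle enough that decalcification should preserve the signal, while confocal stacks help separate closely packed neighbours.

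Dark cells are harder. CAG-CAT-EGFP is a randomly integrated transgene, and calling its promoter ubiquitous does not guarantee expression in every mature cell type. It could be weak or silenced in receptor neurons, basal cells or sustentacular cells, although results differ between labs on whether this reporter misses cells in the epithelium. A crest-derived population would then look unlabelled, and partial silencing would distort the fractions. Both crosses share this reporter, so their agreement would not protect us. Green ensheathing cells beneath the epithelium would show that recombination and detection work there, but would say nothing about promoter activity in the cells being counted. Nothing in the plan shows that each of those types can turn green.

The committee should approve the study with one addition. We should recombine the same reporter in the germline using a deleter Cre, then examine four-week-old offspring with identical processing and markers. Nearly every cell of each type should be green, and any type that falls short cannot be scored as lacking a crest contribution with this reporter. We cannot say that silencing will occur, but we can be quite sure that her present controls leave the risk of false negatives open.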